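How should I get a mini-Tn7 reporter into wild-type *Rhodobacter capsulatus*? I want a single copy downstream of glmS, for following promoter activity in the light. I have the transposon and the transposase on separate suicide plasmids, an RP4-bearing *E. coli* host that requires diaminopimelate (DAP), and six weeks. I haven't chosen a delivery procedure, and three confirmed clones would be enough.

**Best answer:** You need two components that can't replicate to meet and act in an unfamiliar host. Such schemes can be productive in one species and barren in another, and an inventory of their genes won't tell you which. Your kit invites a mating of two donors with the recipient, which could cost you weeks of blank plates. That is only a suspicion for *R. capsulatus*, but in wild-type *R. sphaeroides* this mating can yield nothing despite RP4 in both donors.

There, an apparently superfluous helper strain recovers integrants, by an unknown mechanism. So include a DAP-dependent pEVS104 helper. With washed cultures at OD600 3, start from 1 mL recipient, 200 µL transposase donor, and 400 µL each of transposon donor and helper. Mate on DAP agar and select without DAP. A parallel mating lacking the helper should show whether your species benefits. Meanwhile, begin building a recipient that expresses tnsABCD from a curable pBBR1 plasmid. This substantially raises recovery in *R. sphaeroides*, and is a sensible fallback to test in yours.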